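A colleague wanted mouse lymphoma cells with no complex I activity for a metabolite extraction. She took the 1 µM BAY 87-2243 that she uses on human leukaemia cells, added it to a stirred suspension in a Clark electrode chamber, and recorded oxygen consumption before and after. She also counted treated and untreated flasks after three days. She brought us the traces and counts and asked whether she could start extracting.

She needs a titration first. A dose of BAY 87-2243 that suffices in human cells can be around twentyfold too low in a mouse line. Neither of her measurements would settle this, because partial inhibition can slow growth and suppress basal respiration while leaving capacity that an uncoupler reveals.

She should optimize FCCP in the chamber, then run fresh suspensions with vehicle or inhibitor, reaching at least 20 µM. Each run gets oligomycin, FCCP, and finally rotenone with antimycin A. She should subtract the final rate from the FCCP rate and divide by the same difference for vehicle. Her working dose is the lowest that brings this ratio near zero.

If that dose looks alarmingly high, isogenic NDUFS3 knockouts can show whether it is specific. She should grow them beside parental cells for 72 hours with pyruvate and uridine, with and without drug. They lack working complex I, so growth inhibition points to another target. EVP 4593 may need less adjustment between models, but the evidence covers few lines, and it would need the same checks.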